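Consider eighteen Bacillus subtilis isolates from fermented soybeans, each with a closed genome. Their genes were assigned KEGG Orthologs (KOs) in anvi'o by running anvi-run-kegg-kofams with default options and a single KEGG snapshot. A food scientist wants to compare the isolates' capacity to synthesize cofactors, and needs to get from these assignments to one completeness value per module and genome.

Searching a protein against a KO profile produces a bit score S. Even unrelated proteins can produce low scores, so a call ordinarily requires S ≥ T, where T is the profile's threshold. If a route through a module has n steps and the called KOs satisfy m, its completeness is C = m/n. Each falsely satisfied step therefore adds 1/n, which is the entire value when n = 1.

Profiles built from very few sequences have no T. A program that then accepts every match, as MicrobeAnnotator v2.05 does, lets chance similarity raise m. Such calls must be discarded or rescored before C is meaningful.

Here the calls were made by anvi'o under its defaults, which leave those profiles out. Their contribution to m is zero, and no correction follows. Anvi'o also already recovers strong hits somewhat below T when a gene's qualifying hits all indicate one KO.

The scientist can therefore run anvi-estimate-metabolism on the existing databases. It reports the highest C among each module's alternative routes, and those values can be compared across the isolates as usual.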